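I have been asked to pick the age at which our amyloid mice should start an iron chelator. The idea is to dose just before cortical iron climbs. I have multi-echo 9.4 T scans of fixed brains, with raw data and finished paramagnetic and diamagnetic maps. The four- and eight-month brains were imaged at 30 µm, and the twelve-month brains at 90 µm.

My oldest group could look iron-rich from voxel size alone. I might expect cancellation to shrink both components, but in such cortex, coarsening raises DECOMPOSE-QSM's paramagnetic mean while lowering its diamagnetic magnitude. That could make me schedule dosing around a false rise.

I'll crop the younger brains' k-space to 90 µm at fixed field of view, then redo unwrapping, background removal, per-echo inversion and decomposition with identical physical kernel sizes. Averaging finished maps would miss reconstruction bias. Evidence for this shift is limited, so I'll measure it in those brains and choose the age from matched maps, checked against ferritin staining.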